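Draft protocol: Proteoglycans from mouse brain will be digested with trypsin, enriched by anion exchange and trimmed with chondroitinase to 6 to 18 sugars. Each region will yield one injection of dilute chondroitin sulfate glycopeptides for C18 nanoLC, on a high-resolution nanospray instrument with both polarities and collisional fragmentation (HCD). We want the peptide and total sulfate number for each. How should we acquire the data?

Comments: You need two answers from one ion, and obtaining one of them destroys the evidence for the other. This need not call for separate methods. A fragile group that is shed when a molecule is broken can often be weighed beforehand, probably because gentle ionization disturbs it much less.

Here, sequencing by HCD strips sulfate, so fragment counts will be low. Avoiding positive mode on that account would cost you identifications, since negative mode sequences poorly and switching takes time from weak precursors. Loss in a gentle positive source appears limited, on evidence from one setup, so one positive run can serve both purposes.

1. Use positive mode only, with 0.2% formic acid and about 1.8 kV.
2. Survey m/z 600–2000 at 120,000 resolution, and identify peptides by HCD at 30% and 40%.
3. Overlay precursors 79.9568 Da apart. If strong lighter traces exactly follow heavier ones, soften the source and treat existing counts as minimums.
4. Count sulfates from the neutral precursor mass as (M − peptide − 993.2809 − 379.1115k)/79.9568, where k counts disaccharides beyond the hexasaccharide, after subtracting other modifications and adducts.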